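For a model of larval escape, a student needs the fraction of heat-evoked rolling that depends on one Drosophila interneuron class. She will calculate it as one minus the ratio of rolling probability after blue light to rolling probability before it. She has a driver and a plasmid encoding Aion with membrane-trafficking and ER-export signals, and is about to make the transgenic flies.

The trafficking signals matter because they increase surface delivery, so strong expression can overshoot and impair rolling before illumination. Let normal rolling be B, silenced rolling S, and the baseline loss d. She wants 1 − S/B but, with S unchanged, measures 1 − S/(B − d), which understates the contribution. To keep d near zero, she should choose 5×UAS over 20×UAS, since the weaker vector can suffice for silencing. The loss is uncertain in other circuits, so she must check that dark-reared, retinal-fed larvae match parental and no-retinal controls before fitting anything.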